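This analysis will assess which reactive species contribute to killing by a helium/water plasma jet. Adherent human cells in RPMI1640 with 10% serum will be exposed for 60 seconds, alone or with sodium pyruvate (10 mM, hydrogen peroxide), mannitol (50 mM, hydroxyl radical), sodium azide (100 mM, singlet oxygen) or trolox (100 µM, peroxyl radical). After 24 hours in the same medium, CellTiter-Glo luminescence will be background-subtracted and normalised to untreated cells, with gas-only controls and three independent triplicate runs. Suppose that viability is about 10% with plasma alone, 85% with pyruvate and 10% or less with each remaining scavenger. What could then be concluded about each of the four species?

Let's put the amounts beside the rates. A minute of plasma plausibly delivers tens to hundreds of micromolar hydrogen peroxide, so 10 mM pyruvate is in large excess. At roughly 2 per molar per second, it removes peroxide with a half-life of about half a minute, well ahead of most cellular damage. Pyruvate also feeds metabolism and reacts with peroxynitrite, but the medium already supplies ample fuel and peroxynitrite is short-lived. Neither readily explains a rise from 10% to 85%.

Now we ask whether the scavengers harm the cells. Pyruvate and trolox should be tolerated, and mannitol adds a usually manageable 50 mOsm. Azide is different. At 100 mM it far exceeds what blocks cytochrome oxidase, inhibits catalase and adds about 200 mOsm. After 24 hours, we should expect ATP, our readout, to collapse without any plasma. Normalising to azide alone would just leave us dividing by almost nothing.

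Next we ask whether the other scavengers can intercept their targets. Mannitol captures hydroxyl radicals at roughly 10⁸ per second, but glucose, amino acids and serum already do so at a comparable order of magnitude. These radicals react within nanometres of where they enter or form, and their recombination into peroxide in the gas or at the surface largely escapes mannitol. Trolox, at only 100 µM, could be partly consumed during exposure.

We can conclude that hydrogen peroxide is very probably necessary for most of the killing, which catalase rescue would confirm. We can conclude nothing about singlet oxygen, because azide toxicity would mask any protection. Mannitol gives no evidence for hydroxyl radicals acting in the bulk medium, but leaves them open as peroxide precursors or intracellular products. Trolox weakly argues against a major peroxyl radical role. We should add scavenger-only controls and retest singlet oxygen with a tolerated quencher present only during exposure, washing all groups on the same schedule.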